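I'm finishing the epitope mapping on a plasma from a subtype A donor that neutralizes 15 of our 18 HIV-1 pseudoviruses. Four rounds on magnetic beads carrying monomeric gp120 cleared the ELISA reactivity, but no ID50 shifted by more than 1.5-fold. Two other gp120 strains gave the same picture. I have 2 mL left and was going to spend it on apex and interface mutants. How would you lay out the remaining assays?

Reserve plasma for the V3-glycan/N332 supersite first. Your beads have not excluded it, since as many as half of broad plasmas targeting it may deplete weakly.

1. Choose at least four sensitive strains across subtypes.
2. Assay each parent beside single and double supersite glycan knockouts, because nearby glycans can mask a single loss. Run your apex mutants in parallel.
3. Calculate parent ID50 over knockout ID50, and trust repeated drops above the bead result.

Not every lab sees this mismatch, so record whether the assays agree for this donor and your others.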